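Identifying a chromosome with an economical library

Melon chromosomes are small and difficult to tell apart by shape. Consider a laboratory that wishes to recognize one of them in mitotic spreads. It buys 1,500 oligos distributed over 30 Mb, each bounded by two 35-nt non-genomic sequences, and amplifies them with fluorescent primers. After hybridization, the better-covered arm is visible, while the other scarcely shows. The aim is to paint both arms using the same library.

At this density, one dye per probe is too little, and the flanks must recruit labelled secondary oligos. A double-stranded probe calls for four of them, because each strand hybridizes and displays its own two flanks. The apparently safer choice of two non-complementary secondaries leaves half these sites vacant. The full set can anneal in solution, yet it paints more brightly, particularly where oligos are scarce, and makes single-strand preparation unnecessary.

To design the set, delete the two innermost nucleotides of each flank. Obtain both resulting 33-mers and both reverse complements, doubly end-labelled with the dye used on the primers, and pool them at 10 µM. Bring about 1 µL of this pool and 1 µL of purified PCR product to 18–20 µL in standard hybridization mix. Denature them jointly, incubate on the denatured preparation overnight at 37°C, and wash.

Each strand can now hold up to five dyes, although this does not guarantee fivefold brightness. Because validation remains limited, confirm on the weaker arm that equally exposed images brighten from zero to two to four secondaries. Regions without oligos stay dark.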